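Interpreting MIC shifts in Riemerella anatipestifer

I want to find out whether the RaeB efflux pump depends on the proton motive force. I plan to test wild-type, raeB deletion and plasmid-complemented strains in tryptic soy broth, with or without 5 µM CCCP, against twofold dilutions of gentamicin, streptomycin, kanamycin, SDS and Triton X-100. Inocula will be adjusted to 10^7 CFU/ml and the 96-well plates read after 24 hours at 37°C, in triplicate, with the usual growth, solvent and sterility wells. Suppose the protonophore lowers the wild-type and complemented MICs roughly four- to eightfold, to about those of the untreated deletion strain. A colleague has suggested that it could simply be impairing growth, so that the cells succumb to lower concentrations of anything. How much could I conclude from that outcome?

Let's start with what the CCCP test assumes. It is mostly used on organisms such as E. coli, and it needs a dose that weakens the proton gradient while still allowing growth. We can't assume Riemerella tolerates the same doses, so your colleague's suggestion is reasonable. But 5 µM is modest, and our CCCP-containing growth wells test that directly. To produce four- to eightfold shifts through poor growth alone, we would expect it to leave those wells visibly struggling, whereas a slight slowdown would usually be absorbed over 24 hours from this inoculum.

Now let's look at the pattern. General sickness has no particular reason to bring five compounds, from two very different classes, down to the MICs set by deleting one gene. Losing that pump's activity predicts exactly this. We also have the deletion strain with CCCP in the design. If the cells succumb more easily to anything, its MICs should fall severalfold too. If CCCP acts mainly through RaeB, they should stay within about one dilution, which is what I would expect given where the other strains land.

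We should also consider that aminoglycosides need membrane potential to enter cells. CCCP could reduce their uptake, but that would raise their MICs, so it works against the observed shift and cannot explain it. The detergents don't need that uptake route and give the same answer.

So we could reasonably conclude that RaeB-mediated resistance depends on the proton motive force, with general growth impairment the less likely explanation. We should report the CCCP-only growth and the treated deletion MICs alongside it, since poor growth or a similar drop in the deletion would weaken that reading. The evidence is indirect, so showing that RaeB itself translocates protons would take further work, such as transport assays with proton relay mutants.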